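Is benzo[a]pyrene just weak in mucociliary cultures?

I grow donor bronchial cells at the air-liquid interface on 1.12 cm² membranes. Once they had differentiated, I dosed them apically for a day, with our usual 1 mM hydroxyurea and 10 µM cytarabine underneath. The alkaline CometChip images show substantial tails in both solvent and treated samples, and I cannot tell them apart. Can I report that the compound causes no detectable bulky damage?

Best answer: Hold off, because the tails in your solvent samples may be hiding it. Your hydroxyurea/cytarabine mixture makes adducts visible by stalling their repair. At that strength it suits bronchial monolayers, but produces background breaks once the cells have differentiated. Omitting it entirely can also give a false negative.

Try a quarter of each drug, meaning 0.25 mM and 2.5 µM, in the basal compartment for the whole day. Only one laboratory's range-finding supports those numbers, so check your donor with these mM/µM pairs: 0/0, 0.125/1.25, 0.25/2.5, 0.5/5 and 1/10.

Give each pair solvent inserts and inserts receiving about 0.57 µg/cm² benzo[a]pyrene. On your membranes, that is 85 µL of 7.5 µg/mL, applied after removing mucus. You want a noncytotoxic pair that separates treated from solvent samples while the latter stay no higher than 20–30% tail DNA. Then repeat your experiment with and without it, using matched solvent controls.

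If even the drug-free controls exceed roughly 10–20%, examine your dissociation and shorten the time cells spend at room temperature.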